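Anyone designing a DNA test with the enzyme Cas12a might assume that a guide which finds its target quickly in clean buffer will do so in a real sample. Yet unrelated DNA slows some guides far more than others, probably by detaining the enzyme for longer at partial matches.

Microscopists counting DNA breaks have a related difficulty. They attach fluorescent building blocks to the broken ends, but natural building blocks in the mixture probably get there first and leave some ends dark. In both cases, a weak signal can reflect how many takers there are for something scarce.

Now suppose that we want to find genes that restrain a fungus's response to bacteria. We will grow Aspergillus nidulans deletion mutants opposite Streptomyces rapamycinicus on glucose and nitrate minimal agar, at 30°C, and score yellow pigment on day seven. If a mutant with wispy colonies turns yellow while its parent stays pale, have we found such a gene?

These strains differ in how many takers they bring to one supply, and fewer takers can mean more for each, with no change in sensitivity. The bacterium's inducer is the scarce item here, like the enzyme or the DNA ends, though the rivals are simply other cells of the same fungus. On this medium the parent grows thickly and barely colours, possibly because each cell gets too little. A mutant that merely grows badly could therefore pass for one that has lost a brake on pigment production.

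Compare the strains with both growing sparsely. Leave carbon and nitrogen out of the bulk agar, and feed each organism from its own 15 mm plug, using minimal agar for the fungus and the rich medium M79 for the bacterium. Include plates of each strain alone, in case the mutant colours unprompted. The parent's thin mycelium should now turn yellow, so pursue the mutant if it still outdoes its parent at similar density.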